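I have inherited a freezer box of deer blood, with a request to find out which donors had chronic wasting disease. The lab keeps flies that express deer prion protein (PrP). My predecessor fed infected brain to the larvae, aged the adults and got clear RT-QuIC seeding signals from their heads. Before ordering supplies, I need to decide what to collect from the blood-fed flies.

Success with brain doesn't validate that readout for blood. Infected blood can hasten climbing loss and death while fly heads stay RT-QuIC negative, so I need repeated climbing tests and death records.

I'll feed each sample, matched uninfected blood and known infected blood to PrP flies and driver-matched non-PrP flies. Significantly steeper climbing decline than with uninfected blood, confined to PrP flies, means presumptively positive. Earlier deaths add support, and negative seeding cannot cancel the call. With no validated cutoff available, I'll confirm positives independently in donor material.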